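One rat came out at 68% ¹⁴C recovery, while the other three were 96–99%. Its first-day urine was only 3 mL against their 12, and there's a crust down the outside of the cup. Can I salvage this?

You can probably salvage the animal's other data, but not its mass balance as it stands. The low volume and crust strongly suggest that first-day urine ran outside the cup.

Before anyone cleans up, photograph the crust, then soak it off with water followed by aqueous methanol. Rinse the funnel, stand and surface underneath, extract any bench liner, and count these separately. Check the area for contamination and realign the cup. Activity clearly traceable to that cage can be added to its balance as recovered spillage.

As a cross-check, multiply the first-day urine concentration by the missing 9 mL. If that is about 30% of the dose, leakage explains the gap, but don't report the estimate as recovery. If it doesn't fit, check water intake, dosing records and carcass activity.

If the washes bring recovery above about 90%, keep the rat with a documented deviation. Otherwise, report it individually, exclude it from urinary and total recovery means, and use the other three, replacing it only if your protocol requires four complete animals.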